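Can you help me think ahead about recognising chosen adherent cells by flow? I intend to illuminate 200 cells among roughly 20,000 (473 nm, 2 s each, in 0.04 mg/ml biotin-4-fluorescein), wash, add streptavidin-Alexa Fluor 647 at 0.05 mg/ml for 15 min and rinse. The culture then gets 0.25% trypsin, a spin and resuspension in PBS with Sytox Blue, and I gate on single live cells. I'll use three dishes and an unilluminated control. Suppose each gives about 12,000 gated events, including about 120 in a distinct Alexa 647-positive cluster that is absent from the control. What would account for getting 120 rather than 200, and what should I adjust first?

Let's put the two fractions side by side. We start with 200 chosen cells in 20,000, which is 1%. We finish with 120 positives in 12,000, which is also 1%. Both tagged and total cells have been recovered at about 60%.

What does the detector see? It sees Alexa 647 associated with a cell. Autofluorescence or nonspecific streptavidin binding would also appear in the unilluminated control. Dead cells can bind streptavidin, but Sytox Blue excludes those with leaky membranes. If tagging had failed, we would have no distinct cluster.

Could trypsin be hiding chosen cells by cutting off labelled proteins? It may remove some signal, but the biotin is spread over many surface molecules, and a cell only needs enough left to clear the gate. To explain the shortfall, trypsin would have to make 40% of chosen cells negative. With the overall recovery we have, we would then expect about 72 positives, or 0.6%, probably with a smear towards background. A separate cluster at 1% argues against that, and against substantial selective killing by the laser.

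So the missing 80 are best explained by ordinary losses during detachment, spinning, transfer, acquisition and gating. We should adjust recovery first: check that the dish is cleared, pool the rinses, use low-binding tubes with a little BSA, aspirate gently and run the whole sample. Counts before and after the spin, and at each gate, will locate the loss. The labelling and trypsin can stay as they are.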